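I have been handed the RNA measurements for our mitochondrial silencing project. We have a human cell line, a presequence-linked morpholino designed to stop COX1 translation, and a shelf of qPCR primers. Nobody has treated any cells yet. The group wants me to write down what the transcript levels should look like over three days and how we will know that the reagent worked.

My first instinct is to predict flat RNA, since morpholinos do not cleave. That could make me discard a good reagent. In cultured human cells, this kind of blocker can lower COX1 mRNA quickly and steeply, so I will predict a selective fall. A pilot in isolated mitochondria would mislead me because their RNA stays level.

First I will check that our morpholino targets roughly the first 40 nucleotides. I will start near 2 µM with an endosomal delivery reagent and titrate.

What proves silencing? I need to label new mitochondrial proteins under emetine. COX1 synthesis should drop within three hours, whereas the existing protein takes days to decline.

I will collect RNA from a few hours through 72 hours. Fold change is 2^(−ΔΔCt), where ΔCt is target minus reference and ΔΔCt is treated minus control. A selective loss must appear against both a nuclear reference and several untargeted mitochondrial transcripts. I will judge that within 48 hours, before the others begin to dip, and check that mitochondrial DNA copy number is steady.

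Could binding alone do it? A scrambled control cannot tell me, so I need a morpholino binding around 200 nucleotides in, and I must verify that it spares translation.

I will also give thiamphenicol alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal morpholino would point to translation, and the combination may deepen it. However, labs find that ribosome inhibitors lower, raise or spare this mRNA, and nobody knows why. A flat drug result would not make the morpholino's effect an artifact.

If we measure ribosome-bound RNA, I will sample early and divide its fold change by the input fold change, or I will overstate the loading defect.

The depletion evidence rests on one cell line, so I need our own numbers for every target. Unchanged RNA would not mean failed silencing, and I cannot claim degradation without measuring half-life.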